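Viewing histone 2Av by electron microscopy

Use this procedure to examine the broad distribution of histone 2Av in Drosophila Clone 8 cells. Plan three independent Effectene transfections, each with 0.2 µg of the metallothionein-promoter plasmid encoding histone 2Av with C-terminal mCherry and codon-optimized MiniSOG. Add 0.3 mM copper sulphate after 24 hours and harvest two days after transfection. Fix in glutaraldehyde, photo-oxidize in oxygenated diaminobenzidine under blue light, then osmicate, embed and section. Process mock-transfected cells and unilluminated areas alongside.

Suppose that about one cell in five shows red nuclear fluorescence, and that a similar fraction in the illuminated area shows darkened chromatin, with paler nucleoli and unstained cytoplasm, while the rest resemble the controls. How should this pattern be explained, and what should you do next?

Transient transfection produces detectable expression in only part of a culture, and one cell in five is a reasonable fraction. Because mCherry and MiniSOG belong to the same protein, cells with red nuclei should also generate singlet oxygen under blue light. This polymerizes diaminobenzidine locally, and osmium makes the deposit electron dense. Histone 2Av is incorporated into nucleosomes, so chromatin darkens, nucleoli with their lower chromatin content stay paler, and the cytoplasm remains unstained.

Osmium gives some contrast by itself, and fixed cells can oxidize a little diaminobenzidine without MiniSOG. Such background would also appear in mock-transfected cells or unilluminated areas, however, and would have no reason to match the fluorescent fraction. That match also argues against patchy photo-oxidation as the reason that most cells are pale.

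The pattern therefore reflects successful labelling of chromatin in the expressing fifth of the cells, with their neighbours serving as internal negative controls. No troubleshooting is needed. Use mCherry to choose fields rich in expressing cells, image labelled and unlabelled nuclei at identical settings, and describe the broad distribution of tagged histone 2Av across all three transfections.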